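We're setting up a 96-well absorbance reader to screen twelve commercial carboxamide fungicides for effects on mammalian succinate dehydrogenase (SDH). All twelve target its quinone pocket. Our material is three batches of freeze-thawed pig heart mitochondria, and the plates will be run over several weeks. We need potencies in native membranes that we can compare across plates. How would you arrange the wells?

Build the screen around succinate:cytochrome c reductase, and put no quinone in any well. Typical complex II plate kits supply a quinone analogue that competes with carboxamides and understates their potency.

1. Run a pilot plate and dilute each batch to the same uninhibited SDH activity per well. Loading by protein can turn batch differences into IC50 differences.
2. Preincubate the membranes in 25 mM phosphate at pH 7.4, 0.1 mM EDTA, 10 mM succinate, 0.3 mM cyanide and 3 µM rotenone. Omit antimycin.
3. Add fungicide from nanomolar levels upward as solubility allows, keeping DMSO equal. Reserve vehicle wells and 20 mM malonate blanks.
4. Dispense oxidized cytochrome c to 40 µM and read kinetically at 550 nm. Fit blank-corrected initial slopes, relative to vehicle, against concentration.
5. Give every compound a companion series with 20 mM glycerol-3-phosphate replacing succinate. This route skips SDH but also needs endogenous quinone and complex III.

A companion IC50 far above the succinate value, usually over tenfold, assigns the effect to SDH. Flag close pairs, since both complexes may contribute.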